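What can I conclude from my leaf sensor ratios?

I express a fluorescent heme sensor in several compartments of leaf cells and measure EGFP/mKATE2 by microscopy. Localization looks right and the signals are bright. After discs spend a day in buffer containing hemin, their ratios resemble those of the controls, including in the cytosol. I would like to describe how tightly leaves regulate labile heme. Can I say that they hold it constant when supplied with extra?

You cannot say that yet, because nothing shows that extra heme arrived. A hemin bath lacking surfactant can leave a functional sensor unchanged throughout the cell. Limited uptake is the best guess, and adding surfactant is an untested fix. Extracting total heme will not settle it, since hemin stuck to the surface gets counted too.

Drive the internal supply in both directions:

1. Float age-matched discs on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for roughly 24 hours without light. Cells convert it to heme, which dims EGFP.
2. Expose another set to 0, 125, 250 and 500 µM gabaculine for 24 hours. This curbs ALA formation and relieves the quenching.
3. Compute summed EGFP over summed mKATE2 per region, using each compartment's own mock as the reference.

Cytosolic, plastid and mitochondrial ratios should decline with ALA and climb with gabaculine. Nuclear ratios will probably change very little.

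Others have had mixed outcomes, so include hemin again in the same run. If ALA moves the ratio and hemin does not, delivery is the leading suspect.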